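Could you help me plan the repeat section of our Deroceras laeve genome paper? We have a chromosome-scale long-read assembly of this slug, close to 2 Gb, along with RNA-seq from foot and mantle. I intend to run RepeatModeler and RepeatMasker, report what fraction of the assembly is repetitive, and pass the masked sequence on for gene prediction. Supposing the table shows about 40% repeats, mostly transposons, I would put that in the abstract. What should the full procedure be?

Most tandem repeat sequence in this slug's long-read assembly goes undetected by RepeatModeler and RepeatMasker. They give a believable table with a few percent simple repeats and almost no satellites. Expect a separate Tandem Repeats Finder (TRF) search to add more than a quarter of the assembly, taking the total to around 70%. That search matters more to your abstract than anything else below.

1. Build the library and run RepeatMasker as you intended. Keep the coordinates of all hits.

2. Copy the assembly and hardmask its interspersed repeats, replacing them with Ns. This keeps them from being counted again.

3. Run standalone TRF on the copy. It needs no library, but it reports only units up to the maximum period you choose, so put that value and the other settings in your methods.

4. Merge overlapping TRF hits. A single array may be called at several periods, and summing the raw lengths would inflate your answer.

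5. Combine these intervals with RepeatMasker's and merge again. The repeat percentage is 100 × union length ÷ assembly length.

6. Subtract RepeatMasker's own coverage, including its simple and low-complexity hits, from the union. Give the remainder its own row as bases added by TRF, so readers can see how much rests on that search. Some of the gain could reflect permissive calls, so avoid labeling the whole row as satellite.

7. If the gain is large, try softmasking the union on one chromosome by lowercasing those bases. Whether this improves gene models is unsettled, so use your foot and mantle transcripts to check that the added mask largely spares supported coding exons.

Extend the mask to the other chromosomes only if it passes that check, and put the combined repeat total in the abstract in either case.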